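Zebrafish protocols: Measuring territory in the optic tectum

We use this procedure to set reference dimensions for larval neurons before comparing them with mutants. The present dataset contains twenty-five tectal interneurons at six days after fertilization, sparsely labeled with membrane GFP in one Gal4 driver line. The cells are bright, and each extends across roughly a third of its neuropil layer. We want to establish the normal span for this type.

1. Express each span as a fraction of the counterstained layer's width, and note whether its ends follow landmarks. Erratic ends warrant suspicion, but regular ends do not establish health.
2. Measure familiar neuron types in this line and in others at the same age. Several types being smaller only here would suggest that the line affects growth.
3. Before adopting a reference value, label the target with an unrelated driver, keeping the reporter and protocol constant, or find it in electron microscopy from another genotype. Identify it by soma position and other processes. This matters most because all twenty-five cells share a driver, and a stunted cell can still be bright.
4. Keep the value if the independent source agrees, and use the larger span if that source shows one. Otherwise, report one line, mark the span as possibly too small, and test any model with both partial and full coverage.

The concern comes from limited observations in flies, with no proven mechanism. Steps 2 and 3 show whether it applies to your fish.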